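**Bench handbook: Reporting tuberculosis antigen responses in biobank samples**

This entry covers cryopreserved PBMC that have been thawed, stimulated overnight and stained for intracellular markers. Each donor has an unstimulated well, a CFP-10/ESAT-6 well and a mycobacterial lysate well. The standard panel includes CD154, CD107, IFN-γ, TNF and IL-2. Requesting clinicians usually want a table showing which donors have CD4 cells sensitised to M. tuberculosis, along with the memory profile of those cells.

1. **Plot raw unstimulated frequencies for every marker.** CD154 and CD107 often run high, and subtracted values hide this.

2. **Define responding CD4 cells with the gate "IFN-γ OR TNF OR IL-2".** This choice matters most. These cytokines are scarce before IGRA conversion and climb afterwards. CD154 may show little change and can label a large share of IGRA-negative donors as sensitised. Subtraction removes its average background but leaves the scatter and any non-specific effect of stimulation.

3. **List cells expressing only CD154 separately.** Their meaning is unsettled. Until validated, their positivity rate is not even a minimum estimate of sensitisation. If cytokine staining is missing, obtain it or an IGRA before classifying the donor.

4. **Test the antigen well against the unstimulated well.** Supply positive and total cell counts to the Bayesian mixture model MIMOSA, because certainty depends on how many cells were collected. The fallback is a one-sided Fisher's exact test per donor, followed by Benjamini–Hochberg correction.

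5. **Require a false discovery rate of 0.01 or below and at least threefold background.** Significance alone can admit small shifts on a high baseline. Going from 0.02% to 0.10% meets the fold requirement, while going from 0.20% to 0.28% does not, although the gain is equal.

6. **Report memory profiles for responders only.** These percentages are not background-corrected, so in other donors they may largely describe irrelevant cells.

7. **Validate with IGRA-positive and IGRA-negative donors from the source population.** Support for the CD154 caution is slim and differs among laboratories, so confirm which readout distinguishes the groups under our exact protocol. Include samples spanning conversion when available. Unstimulated wells cannot do this job, and neither can lysate, which cross-reacts with BCG and environmental mycobacteria.

8. **State that weak responses can be missed.** Clinicians should know that a negative call does not exclude sensitisation, especially if it is recent.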